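It would be easy to read healthy growth in bloodstream trypanosomes as proof that a knockdown had spared their mitochondrial ATPase. Actually they can lose most of it and still grow and stain normally. Blocking the enzyme's ATP supply exposes them, possibly because the remaining complexes have no slack.

Then there's Campylobacter, whose flagella are checked by letting cells clump and sink. A partly defective mutant can sink normally in saline, yet lag in broth with a little detergent, which may loosen adhesion. Each routine test is so easy to pass that a damaged cell passes it.

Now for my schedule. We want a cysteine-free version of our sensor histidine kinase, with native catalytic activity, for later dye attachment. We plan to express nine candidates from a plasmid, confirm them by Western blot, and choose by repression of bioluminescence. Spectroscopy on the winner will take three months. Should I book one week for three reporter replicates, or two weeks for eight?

Either booking would certify a component by an outcome that may need only part of its capacity, and repeating an easy test makes it no harder. Repression is my equivalent of growth or sinking. A badly slowed candidate could tie with wild type, and I'd spend three months studying a defective enzyme. I have no proven counterpart to the blocker or detergent, so I must look at the reaction itself.

The reporter can remain fully repressed when much of the kinase activity is gone, and neither eight replicates nor a good band will tell me. I'll run three to discard failures, then book time for purification. The survivors, wild type and a phosphoacceptor-to-alanine control will get [γ-32P]ATP time courses, at equal protein and at least three times. Spectroscopy waits for a candidate whose linear autophosphorylation rate lies within the variation among wild-type preparations.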